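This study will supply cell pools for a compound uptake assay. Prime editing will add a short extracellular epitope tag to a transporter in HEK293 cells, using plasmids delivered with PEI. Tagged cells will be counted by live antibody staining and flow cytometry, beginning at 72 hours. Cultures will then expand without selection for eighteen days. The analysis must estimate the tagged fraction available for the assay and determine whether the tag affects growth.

**Primary outcome.** Yield will be based on the stabilized tagged fraction, with staining repeated every three days. The 72-hour value is expected to overestimate it even if the tag is neutral, because edited cells probably bear the greatest delivery toxicity. This expectation has a thin basis in reporter work and will be checked here. Retention will equal the stabilized fraction divided by the initial fraction p. For planning, a deficit of d doublings predicts p/[p + (1 − p)2^d]. All construct comparisons will be matched by day.

**Growth effect.** A decline alone will not count as evidence against the tag. Sorted, recovered positive cells will be mixed 1:1 with sorted negatives and, in parallel, with parental cells, then measured on days 0, 3, 6, 9 and 12. Stable mixtures with a declining bulk culture will be attributed to delivery. Falling mixtures will raise the possibility of a fitness cost.

**Signal loss.** Genotyping will establish whether lost staining reflects fewer edited alleles. Any reporter control will be grown with and without selection for its linked marker to detect silencing.

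**Reagent choice.** PEI and low-toxicity alternatives will be judged by late tagged-cell yield. Some residual loss is anticipated.

**Contingency.** If delivery still limits yield, editor and guide will be integrated by piggyBac, with P2A-linked puromycin resistance and uninterrupted selection. CAG will drive the editor, since integrated CMV versions can edit less than transient transfection does. Benefits of integration vary, so a transient arm will be retained. Low editing after about seven days of selection will trigger an editor expression assay before any guide redesign.

**Removal.** Before any cloning, integrated pools will undergo excision-only transposase treatment and thymidine kinase counterselection, as individual clones may resist excision. Quantitative PCR will verify removal, because survival does not guarantee it.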